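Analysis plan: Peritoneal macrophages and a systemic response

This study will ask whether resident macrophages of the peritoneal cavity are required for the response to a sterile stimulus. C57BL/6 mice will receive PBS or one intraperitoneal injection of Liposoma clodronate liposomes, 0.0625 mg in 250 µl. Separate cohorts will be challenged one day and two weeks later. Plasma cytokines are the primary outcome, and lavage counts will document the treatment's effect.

**Interpretation of the primary contrast.** The regimen removes most Kupffer cells as well as the cavity's residents. Comparing clodronate with PBS therefore estimates their combined loss, however clean the lavage looks.

**Extent of depletion.** Three or four additional mice per arm will be sampled at 24 hours, without challenge. We will tabulate total and TIM4-positive macrophages separately for lavage, liver and omentum.

**Later cohort.** Normal totals will not count as recovery. Repopulating Kupffer cells are TIM4-negative, and the omentum's TIM4-positive share is lower at about two weeks. We will gate Kupffer cells regardless of TIM4 and then report the proportion expressing it.

**Attribution.** An exploratory arm of the later cohort will receive 100,000–200,000 purified congenic cavity macrophages intraperitoneally eight days after dosing. We will locate donor cells in lavage and omentum, and treat rescue as supporting evidence that might still leave the responsible site unresolved.

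**Reporting rule.** Liver macrophages can shape plasma cytokines. Unless independent evidence singles out the cavity, we will attribute any difference to macrophage depletion across tissues.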